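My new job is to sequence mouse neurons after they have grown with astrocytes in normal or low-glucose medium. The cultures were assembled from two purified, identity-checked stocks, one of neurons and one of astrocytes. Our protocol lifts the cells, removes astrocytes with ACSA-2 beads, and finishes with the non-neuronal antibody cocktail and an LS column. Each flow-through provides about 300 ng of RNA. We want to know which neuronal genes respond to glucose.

The usual approach treats the flow-through as neurons, and its weakness is that other poorly labeled cells come through too. With dissociated adult brain, the cocktail may give at least 90% purity or may leave endothelium and oligodendrocytes. Laboratories differ, so anyone starting from brain should check markers. There I would add about 10 µL of CD31 MicroBeads with the anti-biotin beads for lingering endothelium, or try prior anti-O4 depletion for oligodendrocytes.

My cultures, however, were built from neurons and astrocytes alone. They contain no vessels or white matter to supply those contaminants, so the extra beads would have nothing to remove.

I'll follow our protocol as written, labeling with cocktail and anti-biotin beads and collecting the flow-through and washes. Our routine comparison of Gfap with Map2 will confirm that the astrocytes came out.

Scarce RNA would call for low-input libraries, but 300 ng comfortably exceeds the roughly 100 ng needed. I'll order standard libraries for both media and compare expression as planned.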